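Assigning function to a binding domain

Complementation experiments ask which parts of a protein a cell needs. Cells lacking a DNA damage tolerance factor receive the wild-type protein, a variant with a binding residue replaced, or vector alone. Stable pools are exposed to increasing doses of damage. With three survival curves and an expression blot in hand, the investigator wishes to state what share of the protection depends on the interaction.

A sound estimate requires removing the interaction in two ways, because an altered domain may hinder the protein that carries it. Human Polη truncated before its ubiquitin-binding zinc finger, and supplied with a nuclear localization signal, restores considerable UV resistance. Point mutants of the finger can do much worse and be depleted from chromatin. The reason is unproven.

Accordingly, pair the substitution with a folded, active, nuclear deletion, and control for neighboring motifs lost with it. Measure chromatin association before and after damage by detergent extraction, nuclease release and immunoblotting. Foci are an unreliable guide, since a protein can rescue without forming them. Repeat the comparison with overlapping contacts disabled, as these may mask a real contribution. For Polη, those contacts are its three PCNA-binding boxes.

Express each defect as (wild type − construct)/(wild type − vector), entering the dose that gives 37% survival. Agreement between designs, with normal chromatin association, supports the attribution. Where a chromatin-depleted point mutant fares worse, rely on the deletion versus its control, acknowledging that it may also remove regulatory sites.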